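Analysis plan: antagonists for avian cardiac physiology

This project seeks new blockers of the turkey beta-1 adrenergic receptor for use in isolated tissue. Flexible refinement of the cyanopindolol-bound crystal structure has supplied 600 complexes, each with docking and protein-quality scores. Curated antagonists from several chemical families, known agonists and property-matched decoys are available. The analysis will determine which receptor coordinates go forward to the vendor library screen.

Neither ligand RMSD nor any required contact will be an exclusion criterion. Cyanopindolol is deleted before screening, and a cavity molded by a reversed pose may accommodate other blockers better than one molded by the correct pose.

A portion of each antagonist family will be reserved. The two scores will be normalized and summed with equal weights, and the leading 25 complexes encoded as per-residue interaction fingerprints. Hierarchical clustering will use Jaccard distance, with an initial cutoff of 0.6 adjusted to yield a handful of groups. Each group, even one with a single member, will contribute its highest-ranked complex.

Benchmark compounds will be docked three times into these candidates and the unrefined crystal, retaining their best scores. The endpoint will be 100 × (A − 1/3)/(2/3), where A is the area under true-positive rate versus the square root of false-positive rate. It will be calculated separately against decoys and agonists, alongside family-level enrichment.

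Because selection flatters the winner, its advantage must persist on the reserved antagonists. Otherwise, the crystal will be used.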